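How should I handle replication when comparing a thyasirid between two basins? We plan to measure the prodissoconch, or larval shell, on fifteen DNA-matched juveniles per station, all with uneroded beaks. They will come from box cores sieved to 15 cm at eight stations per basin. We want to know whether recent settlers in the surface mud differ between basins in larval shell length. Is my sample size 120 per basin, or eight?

Corrosion is the usual objection to larval shell measurements, but your uneroded beaks dispose of it.

I also noticed that every station uses the same gear, so whatever one misses, all may miss. Shallow cores can overlook large thyasirids, perhaps because those live deeper or are rare, and agreement among stations then lends false support to a small full-grown size. That may happen in your basins too.

To mislead you, though, the missing animals would have to bear on your question. You are asking about recent settlers at the surface, and measuring a structure that later growth doesn't change. Large adults below the sieved layer cannot alter that comparison.

Keep the coring as planned, and treat stations as the replicates, eight per basin. Compare station means, or fit a mixed model with station as a random effect, and report the basin difference with its confidence interval.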